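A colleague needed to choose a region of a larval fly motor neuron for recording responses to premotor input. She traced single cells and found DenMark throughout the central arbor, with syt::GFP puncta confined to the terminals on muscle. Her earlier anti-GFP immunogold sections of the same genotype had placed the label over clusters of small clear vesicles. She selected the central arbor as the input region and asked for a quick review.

An absence of syt::GFP is informative about whichever vesicles carry it in that cell. In peptidergic neurons, these can be mostly dense-core vesicles, leaving clear-vesicle synapses undetected on an apparent dendrite. Here, the immunogold sections already place the reporter on clear vesicles, so that concern does not apply. Strong DenMark without vesicle puncta supports the usual input assignment, which also fits the generally clear polarity of motor neurons. Her choice is sound, and she can start recording from the central arbor without further markers.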